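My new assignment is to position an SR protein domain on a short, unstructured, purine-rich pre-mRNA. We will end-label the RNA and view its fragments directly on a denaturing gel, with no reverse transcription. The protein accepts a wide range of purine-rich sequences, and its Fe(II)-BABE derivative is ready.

Direct detection will still show cuts from every casual binding event, so my cleanest mixture may give a cluttered ladder. I will try 9% nuclear extract, plus ATP and creatine phosphate, with conjugate in tenfold excess over 0.1 µM total RNA. I may sacrifice some radicals, but nuclear proteins will probably keep my probe off marginal sites. Mock-conjugated cysteine-free protein in extract will reveal background nicking. As this approach has little validation, I will run plain-buffer equivalents too and keep whichever repeatedly lifts bands furthest above their controls.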